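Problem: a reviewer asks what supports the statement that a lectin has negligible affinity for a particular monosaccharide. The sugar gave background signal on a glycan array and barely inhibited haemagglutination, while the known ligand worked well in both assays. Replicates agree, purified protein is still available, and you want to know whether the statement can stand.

Measure binding of the free sugar directly in solution, by isothermal titration calorimetry. Repeating your assays cannot settle the matter. Array sugars are usually attached through the anomeric carbon, so they cannot enter a pocket that buries that position. Inhibition reports only on sites that hold the red cell glycans. A separate pocket for free sugar escapes both tests, even if it binds as tightly as the main site.

1. Prepare the disputed sugar, the known ligand and several candidate controls in buffer matched to the protein.
2. Start with about 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar. Subtract sugar-into-buffer heats. Adjust concentrations until the final sugar concentration exceeds the dissociation constant, Kd, severalfold.
3. Fit Kd. If c = n[protein]/Kd is below about 1, the stoichiometry n is poorly determined. Fix it at several plausible values and check that Kd barely moves.
4. Divide each sugar's half-inhibitory concentration (IC50) and Kd by those of the known ligand. Ratios within a few fold of each other are consistent with shared sites. A far larger IC50 ratio suggests separate ones.
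5. Follow up a mismatch with a structure of the complex, or titrate with the known ligand saturating both cell and syringe. Independent binding should persist.
6. Repeat flat titrations at another temperature, since binding can produce little heat.
7. Accept a sugar as a control only if its occupancy, [sugar]/(Kd + [sugar]), is low at your highest working concentration.

How often lectins have such pockets is unknown. If you cannot test yours, write that it did not bind the immobilised glycoside, that the free sugar competed poorly, and that affinity for the free sugar remains undetermined. That narrower claim needs no further experiments.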